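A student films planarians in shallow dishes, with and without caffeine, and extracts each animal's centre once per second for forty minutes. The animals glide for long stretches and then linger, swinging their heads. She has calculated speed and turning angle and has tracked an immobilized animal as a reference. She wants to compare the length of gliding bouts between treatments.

**1. Which measurements should she model?**

She should replace turning angle, which is unreliable during lingering, with a flag for reversals (v₁·v₂ < 0). She should use speed and acceleration, calculated as |v₂−v₁|/Δt, or |v₂+v₁|/Δt at reversals, because their correlation helps identify dwelling. Each becomes asinh(value/noise), using the reference animal's jitter.

**2. Why might a Gaussian hidden Markov model report implausibly short glides?**

Outliers survive the transform. A Gaussian can treat a frame that fits neither state as overwhelming support for one, forcing a switch. She should use Student's t with ν = 5, proportional to |S|^(−1/2)(1+q/ν)^(−(ν+2)/2), where S = C(ν−2)/ν for covariance C, and q is squared Mahalanobis distance under S. She multiplies this by the state's probability of the observed flag.

**3. How should she fit and check it?**

She alternates forward-backward with posterior-weighted updates, pooling C and fixing the switching probability at Δt/86,400 s to restrain individual frames. After convergence, she releases both constraints for one pass. Shuffled frames should yield essentially one state. She reports several penalties, because durations can shift severalfold.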